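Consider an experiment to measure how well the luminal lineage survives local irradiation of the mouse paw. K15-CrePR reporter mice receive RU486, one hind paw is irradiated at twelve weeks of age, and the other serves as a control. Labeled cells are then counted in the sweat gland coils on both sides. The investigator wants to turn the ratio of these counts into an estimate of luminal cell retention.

Let f be the myoepithelial fraction of labeled cells before irradiation, and L and M the luminal and myoepithelial retention. The measured ratio is R = (1 − f)L + fM, so R reliably estimates L only when f approaches zero.

K15 selectivity seems to decline with age, and even two-day adult pulses label myoepithelium. Therefore, induce daily on postnatal days 5–9, when labeling is luminal, and wait until week twelve.

Findings differ among labs, so measure f by K8/p63 staining at day 22, and check vehicle and adult-induced controls sharing your reporter.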